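We enrich mitochondria to make a scarce signal easier to see. Yet in flies lacking parkin, which helps dispose of damaged mitochondria, enrichment erases most of the build-up of a damage marker. The swollen organelles bearing it probably go out with the debris or other unused fractions.

We purify HIV envelope protein with an antibody to study its sugars, and find fewer missing than in the whole secreted population. Possibly the incomplete molecules misfold and bind poorly. Each method has quietly chosen which specimens we get.

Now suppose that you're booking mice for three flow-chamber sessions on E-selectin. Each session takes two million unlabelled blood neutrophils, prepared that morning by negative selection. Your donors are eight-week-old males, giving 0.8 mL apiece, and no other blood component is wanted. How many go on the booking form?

Your kit chooses too, just like the centrifuge and the antibody. Its overlooked specimens are probably neutrophils with platelets attached, which are frequent in mice and bring recovery down. Ignore them and you'll run out of cells. Accept the loss, at around 0.2 million per mL, and you'll need thirteen mice a session.

Deplete the donors' platelets first, and you might get half a million per mL and need five. That estimate is shaky, so book an approved pilot. Inject anti-GPIbα intravenously, about 2 µg/g, the evening before, with isotype controls. Look for platelets down by over 90%, improved recovery, and unchanged activation and adhesion. Then divide two million by your measured yield per mouse, round up, and book three times that number.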